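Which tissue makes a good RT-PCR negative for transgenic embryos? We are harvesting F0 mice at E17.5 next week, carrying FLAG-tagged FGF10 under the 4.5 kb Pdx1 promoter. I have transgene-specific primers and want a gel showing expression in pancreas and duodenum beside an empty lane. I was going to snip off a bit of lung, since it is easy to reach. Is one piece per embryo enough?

Use nontransgenic littermates for your negative lane, and test all five lung lobes separately as likely expression sites. Early lung expresses Pdx1 faintly and transiently. FGF10 seems to keep those progenitors around, so expression can persist after normal lung has shut it off. Plan on roughly half of founders having malformed lungs, though that figure is loosely established. Sometimes only one lobe is affected, so your snip could be misleadingly blank. Photograph each lobe, divide it between RT-PCR and in situ hybridization at several levels, and check for recurrence across founders.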